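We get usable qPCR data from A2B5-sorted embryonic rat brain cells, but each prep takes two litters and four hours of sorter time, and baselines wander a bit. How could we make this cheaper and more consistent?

I'd switch to magnetic selection with anti-A2B5 microbeads. It takes about an hour, needs no sorter, and often recovers enough cells to use one litter. Start with the manufacturer's bead ratio, filter through 30 to 40 µm mesh, and run the positive fraction over a second column. Purity is usually somewhat lower, so split two or three preps between beads and sorter and compare your usual transcripts before committing.

Immunopanning is cheaper still if you have the hybridoma, though it takes more tuning. If you need a multicolour gate, enrich on beads first and finish with a short sort.

You may also be collecting more cells than you need. Around 20,000 to 50,000, lysed immediately and extracted with a low-input kit, will cover a modest qPCR panel.

For the baselines, tighten embryo age first, because the A2B5 population changes quickly with development. Use a short mating window, check crown-rump length, and fix the dissection boundaries, enzyme lot, digestion time and time to lysis. Normalise to two or three validated reference genes, and bank lysates at −80°C so you can extract and reverse transcribe them together.

Put an aliquot of one pooled cDNA on every plate, too. If it wanders with your samples, the drift is in the qPCR, and if it holds steady, look upstream. In that case, stain an aliquot of each prep for βIII-tubulin and see whether the positive fraction tracks your baselines. Young neurons also carry A2B5, and in cortical preps they can outnumber the progenitors even after PSA-NCAM depletion.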